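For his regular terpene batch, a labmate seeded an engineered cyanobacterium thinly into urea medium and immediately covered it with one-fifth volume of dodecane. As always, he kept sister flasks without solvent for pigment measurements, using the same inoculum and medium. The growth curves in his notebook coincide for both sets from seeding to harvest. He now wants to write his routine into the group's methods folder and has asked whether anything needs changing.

He can write it up as it stands. A thin inoculum, urea and an immediate overlay deserve a second look, because that combination inhibits Cyanothece PCC 7425 even though the same solvent does it little harm on nitrate. When cells are sensitive in this way, overlaid flasks fall behind solvent-free ones, and giving them roughly three days before adding dodecane reduces the damage.

His pigment flasks already supply the relevant control. They share the medium and starting density, and they grow no better than the production flasks. The solvent is therefore not holding his cultures back, and he has no demonstrated reason to give up the first days of trapping.

The written method should keep dodecane addition at seeding and specify the strain, inoculum density and urea recipe. It should define titer as (overlay concentration × remaining overlay volume + product withdrawn in samples) ÷ culture volume. Anyone who later alters the strain, density or medium should confirm tolerance again, since his records cover only the present conditions.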